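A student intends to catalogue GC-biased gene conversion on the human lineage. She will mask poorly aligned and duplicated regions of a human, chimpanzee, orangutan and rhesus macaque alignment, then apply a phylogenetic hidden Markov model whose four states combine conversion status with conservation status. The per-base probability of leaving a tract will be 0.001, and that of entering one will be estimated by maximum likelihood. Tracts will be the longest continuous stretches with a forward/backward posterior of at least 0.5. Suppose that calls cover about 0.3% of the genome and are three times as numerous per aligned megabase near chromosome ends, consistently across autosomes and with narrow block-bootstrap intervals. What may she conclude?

The obvious reading is that a small fraction of the human genome carries a detectable signature of recent GC-biased gene conversion, and that this signature is concentrated near chromosome ends. That makes biological sense. Conversion accompanies meiotic recombination and favours G or C over A or T at heterozygous sites, and recombination is elevated near telomeres, particularly in males.

What could undo this is the fixed probability of leaving a tract. A value of 0.001 implies a prior mean length of 1 kb, which she has chosen rather than measured. If that choice dictated where calls fell, the pattern would tell her more about the model than about the genome.

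However, the same value applies at chromosome ends and interiors, and the model has no knowledge of chromosomal position. A call still needs a cluster of human-specific substitutions from A or T to G or C, strong enough to overcome a low prior probability of being in a tract. Human-lineage substitutions occur at roughly six per kilobase, so a kilobase is also a sensible scale on which to detect such clusters. Changing the value would move boundaries, merge or split some calls and alter total coverage. To erase a threefold enrichment, though, it would have to affect ends and interiors very differently, and do so across the autosomes. Meanwhile, masking limits false clusters from misalignment and paralogy, the outgroups establish the direction of substitutions, and the conservation states allow for slowly evolving sequence.

The straightforward reading therefore holds. She may conclude that tracts bearing the signature of GC-biased gene conversion are about three times as dense near chromosome ends, as expected of a recombination-driven process. The 0.3% is the share of the genome called at her settings, representing the stronger clusters of substitutions accumulated along the human lineage.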